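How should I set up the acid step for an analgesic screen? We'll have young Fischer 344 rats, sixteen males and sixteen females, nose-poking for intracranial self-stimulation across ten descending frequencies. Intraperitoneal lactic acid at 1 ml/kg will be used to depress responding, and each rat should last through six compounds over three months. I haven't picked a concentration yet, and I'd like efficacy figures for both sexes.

**Top answer:** You're looking for a single number to serve two populations. Any challenge has a useful window, strong enough to measure and mild enough to recover from, and different populations' windows needn't overlap. Here, a strength suited to females could flatter weak compounds in males, while one suited to males could cost you the females on the first day.

Fischer females can need roughly a third as much acid as males for the same loss of maximal rate, despite indistinguishable baselines. Why is unknown, and other labs don't uniformly agree, so establish it for your own animals.

Fit frequency-rate curves until maximal rate and the half-maximal frequency stay within 15% of their means for five sessions. Then pilot rising concentrations in a few rats per sex, aiming for similar, partial falls in maximal rate. Expect about 1.8% for females and 5.4% for males. Avoid 5.4% in females, because scant but worrying evidence suggests one injection can practically abolish responding, with no return to baseline within two weeks.

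Check reversibility with ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, which should mainly restore maximal rate. Report the sexes separately with their concentrations, and before each new compound, confirm that every rat matches the baseline it had before any acid.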